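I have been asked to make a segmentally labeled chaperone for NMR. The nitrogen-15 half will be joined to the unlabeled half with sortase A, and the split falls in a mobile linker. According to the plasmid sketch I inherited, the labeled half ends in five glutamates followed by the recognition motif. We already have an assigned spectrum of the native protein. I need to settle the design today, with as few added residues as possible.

I should add a single glycine between the glutamates and the motif, while retaining the customary one on the far side. My instinct was that a mobile linker needs no help, but mobility only tells me the site is reachable. Acidic neighbors can still slow the enzyme, perhaps by making it harder for the motif's leucine to enter its pocket. That explanation is unproven, but I don't want expensive labeled material left unreacted.

Would ten residues of glycine and serine be better? They could cut the wait from hours to tens of minutes, but I care more about preserving this linker. I'll reserve that option in case the halves degrade quickly.

With one glycine, a quick incubation on ice probably won't do. I'll try a small room-temperature reaction with the real unlabeled half at its planned concentration, sampling half-hourly for four hours. From deconvoluted masses, I'll divide product area by the total for product, substrate and hydrolyzed protein, including their adducts, and find the plateau. Then I'll overlay the product and native spectra, remembering that matching peaks don't establish chaperone activity.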